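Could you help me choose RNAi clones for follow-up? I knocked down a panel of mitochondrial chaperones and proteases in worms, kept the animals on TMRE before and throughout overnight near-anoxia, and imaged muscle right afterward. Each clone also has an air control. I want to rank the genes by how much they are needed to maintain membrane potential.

Your images combine two signals: TMRE accumulates in polarized mitochondria, and it also marks protein aggregates that hypoxia induces even without RNAi. A knockdown that increases aggregation could stay bright despite depolarizing, so ranking by mean intensity could bury your best hit.

Apply one fixed spot detector to all clones. Erase the puncta, plus a margin of one resolution width, from inclusive mitochondrial masks. Rank by the leftover background-corrected median per worm, relative to same-day air controls. List puncta counts in another column. This correction needs validation, so confirm that FCCP abolishes the signal you kept.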